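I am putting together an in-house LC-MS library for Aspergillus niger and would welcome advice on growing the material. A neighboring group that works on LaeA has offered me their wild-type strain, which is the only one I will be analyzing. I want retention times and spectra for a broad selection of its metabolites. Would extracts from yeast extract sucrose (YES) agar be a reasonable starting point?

Yes, that medium suits your purpose. YES can mislead people comparing laboratory A. niger with a laeA mutant, because it can hide losses that show on Czapek yeast autolysate agar. You are cataloging a single wild-type strain, so there is no mutant loss to hide, and the wide range of compounds is an advantage.

Grow the plates for seven days at 25 °C in darkness. Extract three plugs of about 0.6 cm² with ethyl acetate, dichloromethane and methanol, dry, and redissolve in methanol for LC-MS. Go ahead and build the library on YES.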